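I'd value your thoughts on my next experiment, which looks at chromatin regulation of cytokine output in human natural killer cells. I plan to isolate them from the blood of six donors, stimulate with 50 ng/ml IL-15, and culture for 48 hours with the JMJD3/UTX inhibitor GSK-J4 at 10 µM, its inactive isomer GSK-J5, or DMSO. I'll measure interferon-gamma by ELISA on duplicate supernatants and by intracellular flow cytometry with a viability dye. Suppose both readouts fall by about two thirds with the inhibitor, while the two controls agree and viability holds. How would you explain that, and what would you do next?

A two-thirds fall in secreted interferon-gamma could in principle reflect fewer cells. However, blood NK cells barely begin dividing within 48 hours of IL-15, whereas this explanation needs a threefold difference in number. Viability holds, and flow cytometry shows the same fall among living cells, so production itself is reduced.

Supply is unlikely to be limiting. IL-15 at 50 ng/ml is roughly 4 nM, enough for sustained signalling. At an assumed million cells per ml, 10 µM inhibitor provides roughly six billion molecules per cell, far exceeding its targets. Esterases should release the active acid early, leaving ample time for histone methylation and transcription to change.

Selectivity deserves more thought. The active acid prefers JMJD3 and UTX over KDM5B by only roughly five- to tenfold, so partial KDM5 inhibition at this dose is plausible, and GSK-J5 would not reveal it. To change the interpretation, though, that weaker activity would have to cause most of the fall. Inhibiting KDM5 preserves activating H3K4me3, so it would most simply sustain transcription, and suppression would need a less direct route. Inhibiting JMJD3 and UTX preserves repressive H3K27me3, which directly predicts the observed direction. KDM5B is therefore the less likely cause.

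The best explanation is that GSK-J4 suppresses IL-15-driven interferon-gamma production by blocking JMJD3/UTX, leaving H3K27me3 at IFNG or its regulators. The next experiment should measure IFNG mRNA and spike-in-normalised H3K27me3 and H3K4me3 at IFNG and TBX21, across roughly 1–10 µM and at 6, 24 and 48 hours. Knockdown or knockout of JMJD3 and UTX, singly and together, would establish the target, with a selective KDM5 inhibitor as a comparison. The expected outcome is increased H3K27me3, reduced transcript and a similar fall after combined depletion, with little effect from KDM5 inhibition.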